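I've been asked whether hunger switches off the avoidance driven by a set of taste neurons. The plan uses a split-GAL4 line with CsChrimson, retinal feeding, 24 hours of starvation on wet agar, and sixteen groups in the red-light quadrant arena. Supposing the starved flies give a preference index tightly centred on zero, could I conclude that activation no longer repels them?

That conclusion would compare fully treated animals with an imagined blank. Procedures have consequences beyond their intended one, and a blank lumps them all together. I remember that plant stems put through a chromosome-doubling protocol can yield doubled shoots with the drug left out, perhaps because handling stresses them.

For me, activation is the drug, and the transgenes, starvation and illumination are the handling. If those favour the lit quadrants, an even distribution means something is still pushing flies out. I'd announce that hunger abolishes a response that persists.

Empty split-GAL4 flies carrying the effector can show an unexplained attraction to red light, so zero alone tells me only where the flies stood. Empty conventional GAL4 won't do, since it can lack that attraction. I'll cross both empty hemidrivers to our effector and interleave fed and starved groups of both genotypes, matching retinal and light. I'll call avoidance abolished only if line minus control is reliably negative in fed flies, while its confidence interval in starved flies falls within a margin around zero chosen beforehand.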